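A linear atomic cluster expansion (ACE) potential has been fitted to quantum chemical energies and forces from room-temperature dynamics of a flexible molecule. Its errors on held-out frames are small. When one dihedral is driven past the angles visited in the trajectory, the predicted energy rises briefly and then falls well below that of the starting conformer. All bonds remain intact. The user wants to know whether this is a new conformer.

Recompute a few of those geometries with the training method. If the drop disappears, check whether the mean training energy was subtracted before fitting.

ACE interaction terms vanish as atoms separate, leaving only the one-body terms. Setting those from the mean makes free atoms as stable as the molecule. The fit never has to build a binding well, and even a nonreactive rotation can run downhill outside the data.

To repair this, calculate each element's isolated-atom energy E0(Z) in its ground spin state, with the training settings. Fix the one-body terms to those values and refit to forces and E_total − Σ N_Z E0(Z), where N_Z counts atoms of element Z. The targets should be several negative eV per atom. Leave them uncentered and disable any free intercept. If your program subtracts the references itself, give it raw energies.

Test errors may rise slightly, which is no reason to revert. Direct evidence for this remedy is limited, so confirm it on a fresh reference scan. If dips persist, strengthen the smoothness regularization or add training geometries near the barrier.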